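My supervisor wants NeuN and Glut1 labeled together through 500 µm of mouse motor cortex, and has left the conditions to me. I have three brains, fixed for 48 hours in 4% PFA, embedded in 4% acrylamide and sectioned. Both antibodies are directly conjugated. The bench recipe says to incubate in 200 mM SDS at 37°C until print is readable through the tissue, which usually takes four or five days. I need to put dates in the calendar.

Reading print through a section tells me about light scattering, but I need to know whether antibodies still bind. I expect NeuN to benefit from a second day of SDS, Glut1 to change little, and both to lose depth on the third, probably from damaged epitopes. I will pencil in two days. That expectation has thin support, and results elsewhere conflict, so a pilot comes first.

Each brain will supply sections for one, two and three days of clearing. All get a day in PBS with 0.2% Triton X-100, an hour in that buffer at 50°C, and 5 µg/mL antibody at room temperature. I will stop staining at 22 hours so that differences in reach stay visible.

With acquisition settings locked, I will segment every plane and calculate mean intensity within the mask minus mean intensity beyond it. Then I will compare half-maximum depths for each channel, distrusting any flat but faint profile, which could reflect lost epitopes. Whichever time suits both markers gets a final three-day stain to confirm labeling at the midplane.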